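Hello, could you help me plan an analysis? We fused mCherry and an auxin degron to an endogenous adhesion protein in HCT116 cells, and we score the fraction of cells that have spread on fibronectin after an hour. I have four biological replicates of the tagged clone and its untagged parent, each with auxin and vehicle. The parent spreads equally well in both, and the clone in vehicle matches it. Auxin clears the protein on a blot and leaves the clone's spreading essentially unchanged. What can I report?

Your comparison measures whatever function the tagged protein had left to lose. A fluorescent fusion can hide an effect when it already impairs the vehicle cells, which then fall below the parent. Your clone matches its parent in this very assay, so that has not happened, and you should keep the line.

Go ahead with the ordinary analysis. For each replicate, calculate 1 − I/V, where I and V are the clone's spread fractions with auxin and vehicle. Report the mean and confidence interval, and conclude that depletion has no detectable effect on spreading under these conditions.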